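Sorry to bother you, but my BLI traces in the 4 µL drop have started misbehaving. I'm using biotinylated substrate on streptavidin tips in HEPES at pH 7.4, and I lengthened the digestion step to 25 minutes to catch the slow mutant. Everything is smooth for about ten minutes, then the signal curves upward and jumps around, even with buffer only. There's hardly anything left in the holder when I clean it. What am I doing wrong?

Your drop is evaporating. Four microlitres is only dependable for about five minutes. After that the solutes concentrate and the tip eventually meets air, giving the upward curve and jumps.

Run the digestion in the tube position with about 250 µL in a black 0.5 mL tube, shaking on. You can still load substrate from the drop. Use a fresh tip, let solutions reach room temperature, and record a matching 25-minute buffer control. Rerun wild type this way too, because mixing affects the rate.

If enzyme is scarce, use a higher concentration in the drop for under five minutes, or digest with the tip in a small, humidified well off the instrument and take before and after readings against a buffer control. From your existing traces, keep only the first five minutes.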